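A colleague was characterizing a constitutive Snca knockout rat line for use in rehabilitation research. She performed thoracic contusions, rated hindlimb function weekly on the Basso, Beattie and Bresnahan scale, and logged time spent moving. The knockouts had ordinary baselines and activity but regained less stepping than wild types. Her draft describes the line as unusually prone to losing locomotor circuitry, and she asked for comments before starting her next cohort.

Score both genotypes blind before and 15 minutes after a D1/D5 agonist such as SKF-81297 on days 7 and 14, then compare the changes against vehicle. In mice, this deletion can worsen stepping despite better axon sparing, probably through weak dopamine drive, so untreated scores cannot establish circuit loss. Temporary improvement only in knockouts, without increased movement time, would suggest that their circuits survive. The mouse evidence is sparse and may not transfer, so pilot dose and timing in rats. Base any claim of structural loss on axon and neuron counts.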